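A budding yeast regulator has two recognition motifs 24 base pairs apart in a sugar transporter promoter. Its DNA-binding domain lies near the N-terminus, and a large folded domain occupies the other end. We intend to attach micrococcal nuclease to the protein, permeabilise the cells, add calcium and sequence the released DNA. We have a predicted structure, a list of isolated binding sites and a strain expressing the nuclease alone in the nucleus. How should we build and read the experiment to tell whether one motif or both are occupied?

Begin with how a fragment end arises. The factor binds, its terminus sits some distance d from accessible DNA, and the nuclease (MNase) explores a region around that terminus. As a rough geometric picture, cutting requires

d ≤ L + T + r,

where L is the linker's reach, T is the reach of any flexible tail, and r is the distance across MNase to its active site.

If T is large, reducing L barely changes the pattern. If a folded domain makes d large, reducing L can abolish cutting. Neither outcome sharpens the map. This picture is unproven, and the evidence comes from few factors and two linkers differing in composition as well as length.

The design follows from it. Retain the established linker of roughly 33 residues, counting triple FLAG and cloning residues, ahead of MNase residues 83–231. Here the bulky C-terminal domain makes trimming especially risky. To change where cuts fall, move the anchor by tagging the N-terminus. Evaluate any short linker beside the long one.

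Growth and fusion integrity say nothing about d, so verify calcium-dependent cleavage before building derivatives. An abundant factor should smear genomic DNA by around 2.5 minutes, while free MNase leaves it nearly intact.

Background and weak-site cuts accumulate with time. Therefore collect samples across 10–60 seconds and keep the time that best separates known sites from background, usually 30–40 seconds for abundant proteins.

Counts also reflect sequencing depth and untargeted cutting, so calculate

S(x) = G × F(x)/N − G × C(x)/M.

Here G is genome size, F and C are fusion and free MNase fragment-end counts at base x, and N and M are their mapped fragment totals.

Finally, one bound protein can cut at several positions. Average S over strong, isolated, identically oriented motifs. Compare the promoter with copies of this profile placed at either motif or both, then check by mutating each motif separately.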